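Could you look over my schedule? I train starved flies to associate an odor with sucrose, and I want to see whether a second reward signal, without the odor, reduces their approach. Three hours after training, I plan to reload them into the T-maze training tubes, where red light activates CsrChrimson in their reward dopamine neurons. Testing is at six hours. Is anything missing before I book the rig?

Reusing the maze is the usual choice, and it fails when the second reward is actual sucrose. Sugar weakens the memory in housing-type agar vials without added odor, even after training in vials, but leaves it intact in maze tubes.

Your second reward, however, is direct activation of dopamine neurons, which does not share that dependence on setting. Go ahead in the maze. Illuminate genetic controls identically, include unlit siblings, and compare reciprocally averaged scores at six hours. The evidence is narrow, so let those controls establish the effect on your rig.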